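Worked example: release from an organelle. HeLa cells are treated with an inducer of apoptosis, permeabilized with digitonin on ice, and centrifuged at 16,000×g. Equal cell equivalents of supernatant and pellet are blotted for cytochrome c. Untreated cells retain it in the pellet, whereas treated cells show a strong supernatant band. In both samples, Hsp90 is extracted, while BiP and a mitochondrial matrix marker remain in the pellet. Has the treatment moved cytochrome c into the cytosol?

A hasty analysis might dismiss this band as vesicle cargo and so miss a real release. That concern applies to proteins of the secretory pathway, whose small transport vesicles stay suspended at 16,000×g even when BiP pellets completely. Such proteins require a 100,000×g spin and a test of protease accessibility. Cytochrome c, however, resides in mitochondria and does not travel between the ER and Golgi. Mitochondria pellet at this speed, and the untreated control shows that digitonin alone did not open them. The usual reading therefore holds: the treatment released cytochrome c into the cytosol.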